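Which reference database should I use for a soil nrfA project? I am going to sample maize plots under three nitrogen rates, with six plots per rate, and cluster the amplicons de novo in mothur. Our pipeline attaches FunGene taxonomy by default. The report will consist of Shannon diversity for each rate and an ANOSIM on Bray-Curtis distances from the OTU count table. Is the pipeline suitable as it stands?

Yes, go ahead with it.

The database matters when you want to say who the OTUs are. In agricultural soil, FunGene's ordinary lineages label many abundant, treatment-responsive nrfA OTUs only as Bacteria. For that kind of question you would use clade-prefixed references with soil clones, which leave far fewer unclassified.

Your two outputs, however, both come from counts of de novo OTUs. Those are formed by comparing your reads with one another, and neither Shannon diversity nor Bray-Curtis distance uses a name. An OTU called Bacteria contributes exactly what it would with a full genus assignment, so changing the naming database cannot change your result.

Do your normal quality filtering and chimera removal, cluster the reads, and account for unequal sequencing depth, for example by rarefying. Keep OTUs in the table whether or not they receive a name. Calculate Shannon diversity per plot and compare the rates, then run ANOSIM with nitrogen rate as the grouping and plots as the replicates. Leave the FunGene default in place.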